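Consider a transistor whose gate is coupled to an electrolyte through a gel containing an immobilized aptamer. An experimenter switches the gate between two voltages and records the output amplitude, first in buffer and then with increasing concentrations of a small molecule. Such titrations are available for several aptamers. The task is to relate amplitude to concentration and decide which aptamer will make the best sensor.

Treat the DNA layer as a capacitor, C ≈ εA/t, with permittivity ε, area A and thickness t. Refolding changes t, so even neutral ligands can signal in dilute gels at physiological salinity.

Unbound strands occupy a temperature-dependent mixture of shapes with mean thickness tu(T). Bound strands have thickness tb. At free concentration c, occupancy is θ = c/(KD + c). For small changes with ε and A fixed,

ΔC/C ≈ θ·(tu − tb)/tu.

If amplitude varies linearly with capacitance, its change from the blank is

R = ΔV − ΔV₀ = Rmax(T)·c/(KD + c),

where Rmax is proportional to (tu − tb)/tu. Thus R vanishes when the thicknesses match, even at full occupancy, and reverses when they cross. A single temperature can therefore hide a binder or give the wrong polarity for use elsewhere.

Accordingly, titrate triplicate gels and nonspecific DNA controls at 21, 25 and 35 °C and the operating temperature, each against its own stable blank. Fit signed responses that exceed controls, and sample more closely around nulls. Choose an aptamer that stays strong with one sign across the operating range, or thermostat it.

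The thickness explanation is inferred from sparse evidence. Check capacitance by impedance and binding by calorimetry.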